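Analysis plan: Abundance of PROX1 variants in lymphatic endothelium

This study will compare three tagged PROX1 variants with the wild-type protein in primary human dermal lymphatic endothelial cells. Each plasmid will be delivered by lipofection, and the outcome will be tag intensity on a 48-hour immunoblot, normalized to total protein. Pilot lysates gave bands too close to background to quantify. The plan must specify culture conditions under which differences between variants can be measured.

Weak bands are conventionally met with more plasmid, but this leaves a likely cause untouched: DNA sensing that suppresses transgenes through TBK1/IKKε. We will instead limit DNA to 2.5 µg per million cells and inhibit those kinases. All groups, including empty vector, will receive 5 µM MRT67307 in complete medium at lipofection, **renewed when complexes are removed at 4 hours**. Washout at 24 hours will precede lysis at 48. The roughly four- to fivefold gain expected in aortic endothelium is unconfirmed for lymphatic cells, so we will first compare lower doses and no inhibitor.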